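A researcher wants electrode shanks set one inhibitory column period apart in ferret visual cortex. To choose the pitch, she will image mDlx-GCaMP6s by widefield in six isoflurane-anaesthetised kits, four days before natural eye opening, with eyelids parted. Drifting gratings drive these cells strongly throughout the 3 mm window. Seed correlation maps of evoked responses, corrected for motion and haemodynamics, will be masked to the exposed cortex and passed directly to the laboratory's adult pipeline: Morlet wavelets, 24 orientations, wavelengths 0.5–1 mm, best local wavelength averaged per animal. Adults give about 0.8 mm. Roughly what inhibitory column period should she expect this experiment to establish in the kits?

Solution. A column period exists only if activity repeats across the cortex, so the first step is to ask what would produce repetition in these maps. Weak signal is not the obstacle, since gratings drive the cells strongly despite isoflurane and the kits' age. Motion and blood flow could impose false structure, but both are corrected. Cortical growth might make a juvenile period somewhat smaller than 0.8 mm, although scaling the adult value assumes that the evoked inhibitory pattern is already modular.

That assumption is unsupported. Strong responses throughout the window show that interneurons are driven, without showing that they form alternating patches. Four days before eye opening, immature interneurons may respond broadly and almost uniformly to gratings, even if spontaneous or excitatory activity is already modular. Seed correlations would then be high nearly everywhere, or fall smoothly with distance, without a trough and a second peak.

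Now follow such a map through the adult pipeline. It selects the best wavelength between 0.5 and 1 mm at every location, with no option to report that none fits. Residual noise supplies a winner, as does the mask edge, which lies within a wavelet's reach over much of a 3 mm window. Averaging those winners will tend to give something inside the band, perhaps 0.7 to 0.9 mm. Six kits could agree closely because they share the same window and filters, and the result would look reassuringly adult whether or not columns were present.

She should therefore expect a number near 0.8 mm but no established inhibitory period. The inability of this analysis to establish one is clear, while absent evoked modularity is a substantial risk rather than a certainty. Before choosing a pitch, she should examine each kit's correlation against distance, without bandpass filtering and using only pixels inside the mask, and accept a period only where a trough and secondary peak reproduce across separate trials.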